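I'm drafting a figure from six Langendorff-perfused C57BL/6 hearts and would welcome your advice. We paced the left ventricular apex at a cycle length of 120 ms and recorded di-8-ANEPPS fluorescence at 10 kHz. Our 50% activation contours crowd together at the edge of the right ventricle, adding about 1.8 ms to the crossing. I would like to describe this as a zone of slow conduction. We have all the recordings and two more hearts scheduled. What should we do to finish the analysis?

Your whole 1.8 ms could come from the timing criterion. Right ventricular upstrokes often end in a slow phase, probably contributed by the underlying septum, which raises the 50% level and makes activation look about 2 ms late.

1. Start with lightly filtered traces, and map where a fast rise gives way to a slow climb. Overlap with the late region is your main warning.
2. Retime both ventricles at the maximum Savitzky–Golay derivative, using the shortest stable window. Verify that it selects the first rapid phase.
3. Plot the difference between the two timings, and recompute the delay and velocities. Even a remaining 1 ms could be artifact, because retiming only roughly halves the error.
4. Add unipolar electrodes for the next two hearts. Subtract each electrode's steepest-downstroke time from the mean time of the surrounding optical sites. Group these errors by region and shape, expecting values near zero for uniform rises.

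The expected error sizes rest on little evidence, so rely on your electrodes to establish them for your rig. Meanwhile, show both maps and leave slow conduction out of the caption.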